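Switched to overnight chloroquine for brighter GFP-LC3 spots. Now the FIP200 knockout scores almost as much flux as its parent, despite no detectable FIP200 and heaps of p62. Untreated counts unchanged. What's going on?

Your overnight chloroquine has most likely outlasted the window in which new spots reflect autophagy, and is driving LC3 lipidation onto single-membrane endolysosomes, a process called CASM. It needs the ATG5 and ATG16L1 machinery but not FIP200, so a sound knockout can make bright spots that score as flux. Absent FIP200 and abundant p62 both suggest yours is fine.

The possibilities, in order, are:

1. Chloroquine is inducing CASM. Look for GFP-LC3 rings around swollen LAMP1-positive vesicles. Switch to 100 nM bafilomycin A1, which blocks degradation while inhibiting this V-ATPase-dependent lipidation.

2. GFP-LC3 is collecting in p62 aggregates during the long treatment. These look solid, stain strongly for p62 and also recruit the non-lipidatable G120A mutant. Shorten the treatment and use lower-expressing cells.

3. The analysis is counting vacuoles or brighter background as puncta. Inspect the masks over the raw images and reset the thresholds using both lines.

For the quickest test, treat parent and knockout with vehicle, bafilomycin, 100 µM chloroquine or both drugs for two hours, with your overnight condition alongside. Chloroquine-induced knockout spots that bafilomycin prevents point to CASM, while bafilomycin alone should raise counts mainly in the parent.

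Whichever drug you keep, run both lines from 30 minutes to four hours in each condition you'll compare. Choose one time when the parent reproducibly gains puncta over vehicle but the knockout doesn't yet, even if accumulation is submaximal. If none exists, change the dose or inhibitor.

Don't report the overnight counts as flux. For clearer spots, try a brief 0.05% saponin extraction before fixing to remove cytosolic GFP-LC3. If imaging stays ambiguous, use a HaloTag-LC3 processing assay.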